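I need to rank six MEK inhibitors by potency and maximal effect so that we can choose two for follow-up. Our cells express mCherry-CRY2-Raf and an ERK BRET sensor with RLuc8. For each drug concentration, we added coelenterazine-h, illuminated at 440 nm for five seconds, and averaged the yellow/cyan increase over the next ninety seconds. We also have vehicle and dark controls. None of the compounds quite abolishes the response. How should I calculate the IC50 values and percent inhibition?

Most people would scale the responses between the dark and vehicle controls and fit sigmoid curves. Here that could understate inhibition, because 440 nm light temporarily suppresses RLuc8/coelenterazine-h luminescence and raises yellow/cyan independently of ERK. The effect lasts up to about two minutes, spanning your averaging window. It could explain the response your drugs cannot remove, and forcing the curves to zero would then distort the IC50 values too.

Repeat the series using one 100 ms pulse at 490 nm, with the 440 nm region filtered out. This still drives CRY2. Start at about 55 µW/cm² and choose the minimum dose giving dependable membrane recruitment of mCherry.

Before adding drugs, confirm that this pulse leaves the ratio unchanged in substrate-loaded cells expressing only the sensor. The settings have had little testing across systems, and your dark controls cannot check them.

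Then calculate percent inhibition as 100 × (1 − ΔR with drug/ΔR with vehicle), where ΔR is the ratio change from baseline. Fit those values against log concentration, and choose your two compounds from the new curves.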